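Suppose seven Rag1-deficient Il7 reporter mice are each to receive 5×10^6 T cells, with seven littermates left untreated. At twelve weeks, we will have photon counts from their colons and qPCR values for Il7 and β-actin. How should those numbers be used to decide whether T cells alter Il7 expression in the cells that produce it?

Measure both in the same mice at one time, and report them separately with epithelial size. For N producers,

light ∝ N × reporter output per producer, and

Il7/β-actin ∝ f × m / a,

where f is the producers' share of cells, m is their mean Il7 mRNA, and a is mean β-actin per cell. Neither equation isolates expression per producer. Transfer thins the wall and lowers light, probably through N, while modestly raising the ratio. Whether f, m or a explains that rise remains open. Labs' results differ, so check both directions yourself, and measure sorted producers before claiming that m changed.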